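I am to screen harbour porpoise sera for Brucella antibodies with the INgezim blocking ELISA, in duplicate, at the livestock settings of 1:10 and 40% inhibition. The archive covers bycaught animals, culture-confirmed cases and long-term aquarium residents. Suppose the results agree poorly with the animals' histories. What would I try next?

I needn't hunt for an anti-porpoise conjugate, since a blocking assay detects its own antibody. But I would be scoring lost signal by rules set for other animals. Anything that impedes binding counts as a positive in such a test, and an unfamiliar serum may bring more impediments than the rules allow for. Unexposed porpoises could then look exposed.

In dolphins this kit wrongly flags about a quarter of negatives at 1:5 and some 7% at 1:10, probably through nonspecific or cross-reactive blocking. The provisional answer there is 1:20, since 1:40 starts missing infections. For porpoises that is only grounds for suspicion.

So my next move is a titration. I'll need the culture-confirmed sera and dozens from managed porpoises with no wild contact, no compatible illness and earlier negative serology. I'll run both sets in duplicate at 1:5, 1:10, 1:20 and 1:40. Among dilutions giving no false positives, I'll take whichever detects the most confirmed cases.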